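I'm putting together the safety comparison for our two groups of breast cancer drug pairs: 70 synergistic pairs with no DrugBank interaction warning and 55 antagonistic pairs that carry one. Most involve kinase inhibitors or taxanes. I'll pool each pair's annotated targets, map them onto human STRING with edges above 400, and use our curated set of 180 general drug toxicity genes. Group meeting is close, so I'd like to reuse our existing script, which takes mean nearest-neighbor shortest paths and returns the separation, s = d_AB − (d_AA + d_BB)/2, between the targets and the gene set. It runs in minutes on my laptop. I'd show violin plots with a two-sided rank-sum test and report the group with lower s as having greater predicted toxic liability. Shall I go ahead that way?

I want lower s to mean that a pair's targets lie closer to toxicity genes, so I need to see what else moves it. The toxicity set is fixed, so d_BB cancels between groups. Having 70 pairs against 55 is no problem for a rank-sum test. STRING at 400 includes text mining and gives well-studied proteins many neighbors, but raising the cutoff would still leave kinases as hubs.

That leaves d_AA, which is there as a correction but also measures how tightly each pair's targets cluster. A taxane annotated with several tubulins, or an inhibitor with many related kinases, can push it toward 1. A few unrelated targets might give 2. With those illustrative values, s falls by 0.5 with no change in distance to the toxicity genes, a large move in a network where nearest neighbors are usually one or two steps away. Meanwhile, the usual d_AB averages in both directions, so the 180 toxicity genes supply most of its terms, and more numerous or better-connected targets shorten it almost automatically.

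Would these effects balance between groups? I can't count on it, since target breadth and overlap are plausibly related to synergy itself. The script could give a convincing difference that reflects drug class composition. The same drugs probably also recur across pairs, which would make the rank-sum p-value too optimistic.

The warning label does some selecting too. It often reflects CYP3A4 or transporter interactions, and here it coincides completely with antagonism, so no score can attribute a difference to synergy alone.

I'm confident raw s can't support the toxicity claim, although I can't tell whether a better measure will change the ranking. I would adapt the script to take the mean distance from each target to its nearest toxicity gene, expressed as a z-score against random target sets matched for size and degree. Each node's distance needs computing only once, so this remains a laptop job. I would plot those scores as network proximity to toxicity genes, and check that any difference survives dropping each frequently used drug in turn.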